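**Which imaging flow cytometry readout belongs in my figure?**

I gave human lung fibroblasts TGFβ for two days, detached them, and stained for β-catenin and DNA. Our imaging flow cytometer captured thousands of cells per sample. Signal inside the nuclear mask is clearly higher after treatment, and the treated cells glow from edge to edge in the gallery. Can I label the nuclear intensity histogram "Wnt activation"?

**Best answer**

That edge-to-edge glow matters. TGFβ can increase β-catenin everywhere in fibroblasts, even its dephosphorylated "active" form, without switching on Wnt transcription.

Add a cytoplasmic mask covering the cell minus its nucleus. Subtract each compartment's secondary-only background from its mean intensity, then divide nuclear by cytoplasmic signal for every event. Compare with vehicle within each experiment. APC knockdown, a positive control, should lift this ratio. If yours stays level or dips, label the result accumulation without nuclear enrichment. Findings differ between labs, so check AXIN2 expression in your cells too.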